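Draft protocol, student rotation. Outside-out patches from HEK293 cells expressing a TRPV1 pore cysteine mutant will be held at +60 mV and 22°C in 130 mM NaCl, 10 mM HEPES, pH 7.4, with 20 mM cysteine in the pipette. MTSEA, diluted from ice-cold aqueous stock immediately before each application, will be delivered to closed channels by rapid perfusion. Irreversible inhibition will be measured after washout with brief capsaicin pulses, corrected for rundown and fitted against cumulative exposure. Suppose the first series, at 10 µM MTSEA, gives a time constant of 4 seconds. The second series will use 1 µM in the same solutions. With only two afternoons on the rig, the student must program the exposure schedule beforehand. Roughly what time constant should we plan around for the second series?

A time constant of 4 seconds at 10 µM corresponds to an apparent rate constant of 25,000 M⁻¹ s⁻¹, and simple bimolecular kinetics would give 40 seconds at 1 µM. I need to see whether anything breaks that proportionality.

MTSEA starts hydrolysing on dilution, but its half-life at this pH and temperature is typically on the order of ten minutes, and it is made fresh for each application. Hydrolysis also removes the same fraction at either concentration. The external solution contains no thiol to consume it, and continuous flow prevents depletion at the patch.

At the membrane, the neutral amine can cross and might attack from the inside. There it meets 20 mM cysteine, a vast excess in both series, so that route is suppressed equally. Could cysteine escape and quench the lower dose outside? Whatever leaks through the seal or through open channels is swept away by perfusion, so I don't expect a standing pool that could mop up 1 µM.

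At the target, modification might be limited by a slow conformational change that exposes the cysteine, in which case dilution would slow it less than tenfold. But nothing given points to that, and fast flickering into an accessible state, including rare openings, still gives a rate proportional to concentration. Rapid solution exchange is also far too quick to have set the 4 seconds.

Once formed, the disulfide could in principle be reduced by pipette cysteine, which would matter more at the slower rate. However, cysteine crosses membranes poorly, and the inhibition persists after washout. Longer recordings bring more rundown, but that is already corrected for, and the capsaicin pulses come when MTSEA is absent, so they add no open-state labelling.

I'm fairly confident in the tenfold scaling. I would plan around a time constant of 40 seconds, with test pulses spread over about 160 seconds of cumulative exposure.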